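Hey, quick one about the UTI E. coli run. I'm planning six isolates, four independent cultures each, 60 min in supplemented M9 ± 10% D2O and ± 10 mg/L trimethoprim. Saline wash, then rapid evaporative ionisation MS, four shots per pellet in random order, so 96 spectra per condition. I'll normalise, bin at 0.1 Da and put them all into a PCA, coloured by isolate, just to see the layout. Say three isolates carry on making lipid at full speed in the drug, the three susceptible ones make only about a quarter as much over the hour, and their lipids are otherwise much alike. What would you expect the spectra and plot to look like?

I'm starting from what this fingerprinting normally relies on: tissue or bacterial biomass with abundant phospholipids at reproducible masses. Washed E. coli pellets provide that. Labelling also needs appreciable synthesis, and roughly one doubling should make half the lipid new. At 10% D2O, each new molecule gains roughly two to four deuteriums. Bins of 0.1 Da won't distinguish deuterium from carbon-13, but will capture the changed envelopes.

If uninhibited cells add one unit of lipid to one existing unit, susceptible cells add a quarter. Their labelled fraction is then about 20% against 50%, so I expect an intermediate spectrum.

Could four shots per pellet manufacture resistance clusters? The 96 spectra represent 24 cultures, which matters for significance tests or classifier validation. Here, though, every culture has equal weight, the order is random and the plot is exploratory. Shot variation would have to rival a coordinated isotope shift across many abundant lipids and track susceptibility. It is much likelier just to widen the clouds.

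I expect ordinary phospholipid peaks around m/z 650–800 without D2O, and envelopes extending several daltons higher with it. The first component should mainly follow labelling. All unlabelled samples should sit at one end, with labelled untreated samples and labelled, treated resistant isolates together at the other. Labelled, treated susceptible isolates should lie between, probably nearer the unlabelled end. Isolate colours should largely mix within these groups, with only three colours in the intermediate one, so I'd add marker shapes for condition.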